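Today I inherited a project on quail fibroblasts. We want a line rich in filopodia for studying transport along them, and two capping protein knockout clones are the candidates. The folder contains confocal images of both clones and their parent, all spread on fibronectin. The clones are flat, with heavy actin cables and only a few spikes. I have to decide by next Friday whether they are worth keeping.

I can't discard these clones on the strength of one coating. Fibroblasts lacking capping protein can respond to fibronectin by making more cables and bigger adhesions, yet produce plenty of filopodia where they grip less well. The cables in these pictures make me suspicious. Raised membrane tension might be what holds protrusions back, though that is only a proposal, and I don't know whether quail cells behave like mouse cells.

To find out, I'll seed the parent and both clones thinly on plain glass and poly-L-lysine, with a fibronectin set alongside. Serum must match throughout. A short pilot will give me the earliest time when everything has attached and the parent has finished spreading, since matrix accumulating on glass could spoil the contrast. Then I'll fix gently and stain for actin and vinculin.

The number I need is clone minus parent, in filopodia per cell, separately for each surface. If an excess emerges with weaker attachment, and movies show real outgrowth, we keep the clones and do the transport work on that surface.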